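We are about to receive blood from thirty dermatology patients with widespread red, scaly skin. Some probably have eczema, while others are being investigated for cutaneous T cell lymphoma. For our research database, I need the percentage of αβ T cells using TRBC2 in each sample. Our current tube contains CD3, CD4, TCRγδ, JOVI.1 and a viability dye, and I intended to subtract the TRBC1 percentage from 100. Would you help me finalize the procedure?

Put a validated anti-TRBC2 antibody into that tube. Subtraction would label a tumor lacking both chains as TRBC2+, and even your eczema patients may show spurious TRBC1-dim subsets that dual staining resolves. Reserve subtraction for healthy, resting cells with two clean peaks.

Start by trying JX1.1 or KFNM. SAM.2 can undercount, sometimes by twenty percentage points when detected indirectly, and dividing by total single positives leaves bias. Reports from different laboratories conflict, so qualify your chosen reagent locally.

To do that, run several healthy controls, gating single, live CD3+TCRγδ− lymphocytes. Expect two clear populations, very few double negatives, and TRBC2+ and TRBC1-negative percentages within a few points. Make sure the addition leaves JOVI.1 intensity intact and any secondary binds only its intended target.

For each patient, report TRBC2+ cells out of all gated αβ cells. List double negatives separately while retaining them in the denominator. Also inspect CD3-dim and CD3-negative CD4+ lymphocytes, because a tumor that has lost its receptor can fall outside your gate.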